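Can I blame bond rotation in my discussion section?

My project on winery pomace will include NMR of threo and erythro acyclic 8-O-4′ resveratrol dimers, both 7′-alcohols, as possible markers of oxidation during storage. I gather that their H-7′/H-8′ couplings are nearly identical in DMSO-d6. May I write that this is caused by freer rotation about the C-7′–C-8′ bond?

Offer it only as a suggestion, since DMSO breaking an internal hydrogen bond could also account for the effect. You can say outright that both alcohols give about 6–7 Hz in DMSO-d6, and that threo exceeds erythro by about 1 Hz in acetone-d6.

Your assignment needs neither explanation. Compare identically run and referenced DMSO-d6 carbon spectra, take the isomer roughly 0.5–1 ppm downfield at both C-7′ and C-8′ as threo on precedent, and check the acetone couplings. In the discussion, write “may reflect” and mention both candidates.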